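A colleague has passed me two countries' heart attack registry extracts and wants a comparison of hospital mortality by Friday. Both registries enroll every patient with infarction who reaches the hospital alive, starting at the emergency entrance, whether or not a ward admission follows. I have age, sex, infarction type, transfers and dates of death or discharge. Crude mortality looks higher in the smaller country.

The standard calculation is deaths divided by cases, and its weakness is that billing can decide who counts as a case. If one country classes emergency department deaths as outpatient visits, they vanish from its inpatient files and flatter its results. That would call for restoring those deaths or removing same-day stays on both sides.

These registries, however, both enroll at the entrance, regardless of admission. Someone who dies twenty minutes after arriving is counted in either country, whatever the invoice says. Adding emergency deaths would count that person twice, and excluding same-day stays would discard information about early care for no benefit.

I will therefore use the ordinary calculation, dividing in-hospital deaths within 30 days by all enrolled cases. I will treat transfers identically, standardize to one age and sex distribution, and report the ratio with a confidence interval, overall and for ST-elevation infarction. If the smaller country still has higher mortality, I will say so, noting that severity, length of stay and deaths before reaching hospital could contribute.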